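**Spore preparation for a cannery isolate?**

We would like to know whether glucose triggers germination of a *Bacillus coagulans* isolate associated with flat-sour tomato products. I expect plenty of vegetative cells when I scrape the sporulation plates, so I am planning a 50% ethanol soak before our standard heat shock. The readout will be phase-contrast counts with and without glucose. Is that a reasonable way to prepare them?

**Best answer:** Leave half of the ethanol-treated stock unheated, and assay it beside the heated half. This costs only a few extra slides.

The reason comes from *Geobacillus* and *Parageobacillus*. Ethanol alone activates their spores, as does heat alone, yet ethanol followed by 30 min at 100 °C essentially abolishes their glucose and lactose responses. For plate-grown *B. coagulans*, regard that as a risk rather than a certain failure. With only doubly treated spores, you could not tell an isolate that ignores glucose from one whose response you had suppressed.

After the soak, wash four times in plain water, split the suspension, and heat-shock one portion. Incubate both under your normal conditions and score 100–150 spores from each of three preparations, including grey spores with the dark ones. If both portions stay bright, try heat on water-washed spores, revisit sporulation conditions and check viability on rich agar.

Lower germination in the heated portion is the sign to look for. Unless that portion germinates well and at least matches the other, run your glucose experiments without the heat shock.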